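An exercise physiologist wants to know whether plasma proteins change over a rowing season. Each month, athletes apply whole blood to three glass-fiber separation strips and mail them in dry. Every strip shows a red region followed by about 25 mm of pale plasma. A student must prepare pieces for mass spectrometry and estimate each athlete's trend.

1. How does a strip produce its reading? Plasma wicks beyond the cells and dries. Recovery per area can be almost doubled in the first 5 mm, then declines slowly, so inconsistent cutting can mimic seasonal change.

2. Which piece makes months comparable? Reject that band and always extract everything from 5 to 20 mm. This window has had little testing, so verify it by sectioning spare strips.

3. How are leftover strip-wide shifts corrected? Multiply responses by the replicates' mean total protein over that strip's total. Save unadjusted values, because normalizing across months would hide real changes in total protein.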